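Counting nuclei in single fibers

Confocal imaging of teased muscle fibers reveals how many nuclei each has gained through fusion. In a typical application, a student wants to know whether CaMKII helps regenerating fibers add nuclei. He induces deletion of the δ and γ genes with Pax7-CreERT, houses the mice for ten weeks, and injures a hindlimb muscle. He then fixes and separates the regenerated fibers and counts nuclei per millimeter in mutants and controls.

Similar counts would tempt him to declare CaMKII unnecessary for fusion, although the cells may have entered repair still carrying it. Ten weeks sounds generous, yet the protein can survive in resting satellite cells for a quarter of a year or more. Surviving fibers also keep working copies of the genes.

The remedy is to let the muscle regenerate twice and count only after the second time. Injure every group after tamoxifen, then leave eight weeks for proliferation to thin out the old protein and for mutant nuclei to populate the fibers. Set some mice aside to provide myoblasts from that muscle, and demonstrate by western blot that CaMKII is lost relative to controls. Take baseline fibers too, since the first repair may leave its own deficit. Then repeat the injury in the remaining animals and collect fibers two weeks later.

As a companion test, differentiate the myoblasts and tally nuclei per myotube, because a shortage of large myotubes can be hidden in an overall fusion index. Evidence on persistence remains thin, and blotting freshly sorted cells before any injury checks it directly.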